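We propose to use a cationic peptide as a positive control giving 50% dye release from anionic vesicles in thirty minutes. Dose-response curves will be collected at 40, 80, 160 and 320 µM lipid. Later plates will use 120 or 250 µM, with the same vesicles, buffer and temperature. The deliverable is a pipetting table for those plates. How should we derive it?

This resembles a binding analysis built on a downstream response, where fitted constants may absorb events that follow binding. Indeed, leakage can give partition coefficients severalfold above tryptophan-derived ones despite good fits, so a claim about bound peptide would need spectral decomposition at the relevant concentrations.

That discrepancy does harm only when the parameters are read as amounts bound. It may well exist here, but your table uses leakage to predict leakage, within the calibrated range and under unchanged conditions.

Ordinary equi-activity analysis is therefore suitable. Read the total peptide giving 50% release from each curve, fit those four doses against lipid concentration with a straight line, and tabulate its values at 120 and 250 µM.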